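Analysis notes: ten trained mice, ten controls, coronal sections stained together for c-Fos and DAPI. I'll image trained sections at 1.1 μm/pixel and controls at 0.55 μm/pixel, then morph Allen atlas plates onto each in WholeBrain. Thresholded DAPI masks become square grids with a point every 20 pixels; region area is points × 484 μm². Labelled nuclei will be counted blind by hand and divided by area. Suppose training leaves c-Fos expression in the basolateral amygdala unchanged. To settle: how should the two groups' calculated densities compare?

With expression unchanged, the densities ought to match. Grid counting and atlas morphing introduce small boundary errors, but these should not favour either group. The area assigned to each point does, however. Twenty pixels span 22 μm in trained sections, giving 484 μm², but only 11 μm in controls, giving 121 μm². The same region therefore collects four times as many points in controls, and multiplying by 484 inflates its area fourfold while the nuclear count stays the same.

As planned, trained mice will appear to have about four times the control density, purely through scaling. Using 121 μm² per point for controls will bring the groups back into agreement.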